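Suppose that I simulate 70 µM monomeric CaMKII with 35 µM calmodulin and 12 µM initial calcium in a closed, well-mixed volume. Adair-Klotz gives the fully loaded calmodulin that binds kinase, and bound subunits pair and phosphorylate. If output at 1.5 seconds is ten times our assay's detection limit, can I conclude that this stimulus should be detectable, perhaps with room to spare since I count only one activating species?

Best answer: Your margin rests on two simplifications, omitting some routes to activation and assuming that the remaining route's activator is available immediately. The first loses output, but the second can add much more when many binding sites have little time to share little ligand. One cautious assumption doesn't make a lower bound.

You do omit a major route, since calmodulin mostly binds kinase before it finishes loading. But you also overcount full calmodulin, probably because the available ions sit mainly on molecules with only one lobe filled. Your apparently detectable response could lie below the limit.

The balance has to be computed, and near your conditions it is lopsided. Restricted binding costs three- to fourfold, while the complete equilibrium shortcut can come out 100-fold or more above lobe-resolved kinetics. Although unverified experimentally, that is enough to erase a tenfold margin.

Rerun with explicit on and off rates for the nine loading states, both free and attached to kinase. Hold total calcium at 12 µM, which caps all fully loaded species at 3 µM. Sample the uncertain parameters, especially subunit pairing and kinase affinity for calcium-free calmodulin, and see whether the 1.5-second output still clears your limit.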